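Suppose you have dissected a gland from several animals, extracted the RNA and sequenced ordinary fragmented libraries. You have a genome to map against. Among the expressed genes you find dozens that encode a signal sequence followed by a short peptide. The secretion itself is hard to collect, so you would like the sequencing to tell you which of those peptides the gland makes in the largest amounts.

Most of you would reach for TPM. But picture two transcripts of equal length with equal read counts. One is covered evenly. The other has a trickle of reads over its little coding region and a mountain over its long 3′ untranslated region. They get identical TPMs, although the second offers far less evidence of RNA that can make peptide.

Therefore, measure the part that codes. Map with a splice-aware aligner and confirm the coding boundaries. Add up the bases aligned within them, counting mate overlaps once and sharing ambiguous reads, and divide by coding length. Rescale so that all coding genes sum to a million in each animal, and rank the averages.

Then, please, look at the coverage. Do it for every front-runner and anything that changed places sharply. Are there reads over the mature peptide? If untranslated reads earned a gene its old position, believe the new one.

We don't know how common this imbalance is, and the remedy lacks benchmarking. Translation, processing and stability matter too, so seek confirmation by mass spectrometry.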